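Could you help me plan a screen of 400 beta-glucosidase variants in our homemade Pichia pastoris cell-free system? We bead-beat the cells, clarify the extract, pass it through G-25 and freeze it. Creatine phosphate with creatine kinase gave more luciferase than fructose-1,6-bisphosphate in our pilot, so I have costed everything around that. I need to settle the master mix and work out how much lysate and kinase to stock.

Hold the kinase order until you have tested lysate made without the column. Fructose-1,6-bisphosphate (FBP) needs the extract's glycolysis, and G-25 probably removes small molecules that sustain it. Creatine phosphate comes with its own enzyme. In unfiltered Pichia lysate the ranking can reverse, with FBP yielding about twice as much, which would change your budget. Evidence for that margin is limited, so measure it first.

1. Make fresh lysate, clarify at 1,500 g for five minutes and 8,000 g for ten, and desalt only a portion.
2. Test both sources at 20 mM in both portions, using 35% lysate, one reporter and no-template controls. Adding NAD and phosphate to your old stock does not appear to replace this step, and NAD can reduce yield in crude extract.
3. Optimise FBP together with magnesium, potassium, buffer and nucleotides. Tune creatine phosphate separately.
4. Confirm in independent batches, then check that your parent glucosidase is measurable above background.

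If crude lysate with FBP at least ties, buy neither kinase nor columns. Stock lysate equal to 0.35 × reaction volume × reaction count, including replicates and controls, plus a pipetting allowance.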